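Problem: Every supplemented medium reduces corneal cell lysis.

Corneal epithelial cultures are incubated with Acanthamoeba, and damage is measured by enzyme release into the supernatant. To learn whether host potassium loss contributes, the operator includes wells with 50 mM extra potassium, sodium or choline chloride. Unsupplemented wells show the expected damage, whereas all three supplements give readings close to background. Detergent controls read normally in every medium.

The customary verdict is a general salt effect, but one saturating dose cannot rank protective strength. Sodium and choline can themselves inhibit amoebic killing.

Remedy: Prepare six doubling concentrations of each salt, ending at 50 mM added cation, plus a zero. Include potassium sulfate, counting two potassium ions per formula unit. Fit each curve's midpoint (IC50). Potassium selectivity is supported when both potassium salts agree and both controls need reliably higher concentrations. Evidence across amoeba species is thin, so let your own curves set the final range.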